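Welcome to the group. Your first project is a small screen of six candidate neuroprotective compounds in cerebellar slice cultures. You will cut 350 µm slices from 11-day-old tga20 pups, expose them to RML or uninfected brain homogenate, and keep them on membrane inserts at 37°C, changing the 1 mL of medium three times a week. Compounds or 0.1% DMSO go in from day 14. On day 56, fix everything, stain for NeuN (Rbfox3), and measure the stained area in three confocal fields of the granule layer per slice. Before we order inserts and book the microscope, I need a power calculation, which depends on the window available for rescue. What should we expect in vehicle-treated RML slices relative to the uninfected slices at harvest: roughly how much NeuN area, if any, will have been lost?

My starting expectation is substantial loss. The tga20 line overexpresses mouse PrP, RML is a mouse-adapted strain, and cerebellar slices can support both prion replication and granule cell degeneration. Before sizing a screen on that, I need to consider what could close the window.

Eight weeks could be too short, since disease in an inoculated tga20 mouse typically takes about two months. But these slices are exposed directly, with no need for spread through the brain, and neuronal loss typically becomes evident around five to six weeks. Day 56 should be well into it. Medium changes will remove residual inoculum, but they should not stop replication within the tissue.

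Could the reference slices deteriorate just as much? Cutting, thinning and prolonged culture all cost neurons, but slices from pups of this age generally retain a granule layer on inserts. The controls also receive brain homogenate, so its nonspecific toxicity is shared, as is any effect of PrP overexpression. I read the plan as giving them DMSO too, and 0.1% is unlikely either to kill granule cells or to protect them much.

NeuN misses Purkinje cells, but it labels the granule cells I am measuring. Sick neurons can lose the antigen before dying, which would still register as lost area. Field selection is a more plausible problem, because choosing fields by their NeuN signal could favor surviving islands in infected slices while sampling controls fairly. That would shrink the apparent window.

I therefore expect vehicle-treated RML slices to lose roughly two thirds of their NeuN area relative to uninfected slices, with a plausible range of 40 to 85%. I am confident of a clear loss, but less sure of its size because the inoculum dose is unstated. I would power the screen on a conservative 50% loss and place fields blind to treatment, at predefined anatomical positions.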